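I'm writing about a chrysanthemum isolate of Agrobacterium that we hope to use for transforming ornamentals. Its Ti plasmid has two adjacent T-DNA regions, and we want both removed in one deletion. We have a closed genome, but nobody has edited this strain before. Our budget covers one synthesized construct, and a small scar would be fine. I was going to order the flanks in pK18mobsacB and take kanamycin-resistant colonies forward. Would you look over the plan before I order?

A quick run could leave you calling naturally kanamycin-resistant colonies integrants, with your only construct already spent. Your vector must recombine before it disappears, and in some strains, such as Chry5, that approach can give no crossovers. Extra picking or improved counterselection would not rescue it.

Spend the budget on a replicating donor instead. Keeping the plasmid in dividing cells should improve the chance of exchange, although you will need two colors to distinguish exchange from simple carriage.

1. Before ordering, plate the untouched isolate on your candidate antibiotics and choose ones that stop its growth.
2. Specify a pVS1 backbone free of T-DNA borders, carrying sacB, eforRed and a backbone resistance marker.
3. Choose approximately 1 kb arms beyond the outermost borders of the whole two-region block. Between them, specify spectinomycin resistance plus sfGFP, bracketed by FRT sites in the same orientation.
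4. Electroporate, and allow three days at 28°C on spectinomycin, trying 100 µg/mL first. Growth at this stage shows only uptake.
5. Give about eight colonies their own overnight liquid cultures with no antibiotic. Cells need this interval to shed the plasmid, and direct streaking onto sucrose can work poorly.
6. Spread on M9 containing 10% sucrose and spectinomycin to favor cells that keep the insert but lose the backbone.
7. Choose green colonies without red, streak them again on that medium, and let the pigment develop. Discard any that redden. Verify the rest by PCR from beyond both arms.
8. Add an unstable Flp plasmid. Once green is lost and the amplicon shrinks, grow without selection and replica-plate to confirm that this plasmid has gone too.
9. Sequence the genome to show that both regions are absent and the remaining Ti plasmid is intact. Confirm loss of galling against the parent, and assay delivery with a reporter.

Experience with this design is too narrow to promise a colony count, so save the overnight cultures until you see your yield.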